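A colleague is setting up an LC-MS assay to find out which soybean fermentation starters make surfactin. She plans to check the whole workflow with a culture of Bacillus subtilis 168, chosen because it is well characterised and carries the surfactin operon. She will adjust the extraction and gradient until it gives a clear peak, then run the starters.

This plan would have her troubleshooting a sound assay. Strain 168 shows no surfactin by MALDI-TOF because its synthetase-activating enzyme, Sfp, is defective, and changing instruments will not repair that. Each starter likewise needs its own chemical evidence, including fragmentation, with a confirmed producer grown alongside. Surfactin appears in both supernatants and surface extracts, unlike pumilacidin, which is seen mainly in the latter. She should examine both at 24 and 72 hours before reporting a negative, and develop the assay on the established producer B. velezensis FZB42.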